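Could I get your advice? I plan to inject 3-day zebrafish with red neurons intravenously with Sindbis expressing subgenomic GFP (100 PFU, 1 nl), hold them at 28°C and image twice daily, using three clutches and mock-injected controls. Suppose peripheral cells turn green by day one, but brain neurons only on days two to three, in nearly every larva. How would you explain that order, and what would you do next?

Let's start with what we are comparing: the time to visible GFP in two different tissues. Each time includes virus arrival plus the delay before we can see the reporter, and that delay cancels only if it is similar in both. Mock injections won't tell us this.

Could neurons simply turn green more slowly? To explain the whole order, they would need an extra one to two days. Sindbis replicates well in neurons, its subgenomic promoter is very strong, and GFP matures quickly at 28°C, so we would expect signal within roughly 6 to 12 hours of productive infection. A difference of several hours could move onset by one imaging session, but is unlikely to create this gap.

The brain also lies deeper than superficial peripheral cells. However, these larvae are small and fairly transparent, and clearly resolved red neurons would reassure us that bright green ones should be visible at that depth.

So the likeliest explanation is real sequential infection. The small inoculum first infects accessible peripheral cells, amplifies there, and reaches the brain later, although order alone doesn't identify the route. Next, we should take closely spaced confocal stacks between days one and three, mapping the first double-labelled neurons in each larva. Infection of sensory ganglia or motor neurons serving an infected patch, followed by their connected brain regions, would favour axonal entry. Scattered foci beside vessels, unrelated to peripheral sites, would favour entry from blood. Cutting an implicated nerve before spread, with sham controls, would then test the axonal explanation.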